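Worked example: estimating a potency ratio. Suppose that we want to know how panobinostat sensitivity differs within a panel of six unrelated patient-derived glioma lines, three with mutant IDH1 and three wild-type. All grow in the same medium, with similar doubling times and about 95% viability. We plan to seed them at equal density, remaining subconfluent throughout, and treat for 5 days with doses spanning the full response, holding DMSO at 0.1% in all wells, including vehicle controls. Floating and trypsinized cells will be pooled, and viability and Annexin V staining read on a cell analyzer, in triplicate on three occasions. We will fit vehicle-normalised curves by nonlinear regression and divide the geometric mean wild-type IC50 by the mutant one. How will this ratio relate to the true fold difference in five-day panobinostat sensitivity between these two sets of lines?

A five-day IC50 can be distorted by growth, because lines that divide more often can look more sensitive and crowded controls stop expanding. To bias your ratio, those effects would have to differ systematically between the groups. With similar doubling times, equal seeding, a shared medium and subconfluent cultures, any such difference should be small.

Cell recovery is the other possible concern, since losing detached, dying cells would inflate viability. Pooling floating and trypsinized cells largely prevents that. Some early casualties may disintegrate before day five, and trypsin can add a little Annexin V staining, but neither is likely to shift one group's curves much more than the other's. Starting viability is high, DMSO is matched, and your doses define both plateaus.

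The ratio should therefore approximate the true fold difference in five-day sensitivity between these two sets of lines, within experimental error, provided you fit the same endpoint throughout. Geometric means are appropriate for this comparison. A ratio above one means that the mutant lines are more sensitive, so a value of four means they need about a quarter as much panobinostat. Because the lines are unrelated, that describes this panel without establishing that IDH1 status causes the difference.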